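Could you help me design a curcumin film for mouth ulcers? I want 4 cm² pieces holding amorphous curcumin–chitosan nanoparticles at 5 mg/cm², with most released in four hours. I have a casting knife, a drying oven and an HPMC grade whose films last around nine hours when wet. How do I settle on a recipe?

That is a heavy load of a water-shy compound, and these can lose availability as their concentration climbs. Microbiologists see bacteria stopped by a middling dose of a flavonol yet growing at a larger one, perhaps because it precipitates. Your curcumin probably does something similar while held in a long-lasting gel, so lightly loaded prototypes would flatter HPMC.

In that polymer, 5 mg/cm² can deliver less actual drug than 1 mg/cm². Start with hydroxypropyl starch, which disintegrates sooner and should release most of your target load. Compare it with HPMC at both loadings, recording mass released, and check the starch films for uniform content and crystallization in storage. Don't rely on another plasticizer or a dash of alginate to save HPMC.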